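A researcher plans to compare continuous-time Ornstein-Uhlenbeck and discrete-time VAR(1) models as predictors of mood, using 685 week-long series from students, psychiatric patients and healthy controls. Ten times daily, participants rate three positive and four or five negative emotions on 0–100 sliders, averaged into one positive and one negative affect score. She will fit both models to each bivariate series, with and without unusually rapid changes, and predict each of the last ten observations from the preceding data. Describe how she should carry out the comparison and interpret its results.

From a participant's point of view, mood drifts between prompts, occasionally jumps after an event and is interrupted by sleep. Each prompt captures the current state with some slider imprecision. Anger may fade faster than sadness, so their average can blend several timescales. For aggregation to determine the winner, those timescales would have to differ enough to penalise one model substantially more. Both models are first-order and receive identical scores, while emotions of the same valence tend to move together and averaging reduces noise. Aggregation is therefore unlikely to dominate, and the composites are legitimate prediction targets.

Rapid changes matter more. Someone who gets bad news between prompts five minutes apart, or simply rates imprecisely, produces a jump that Ornstein-Uhlenbeck considers extremely improbable. A few such jumps can distort a fit to at most 70 observations, whereas VAR(1) treats them as ordinary steps. The planned comparison with and without them examines this sensitivity, although exclusion by speed preferentially removes the cases hardest for Ornstein-Uhlenbeck.

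She should proceed by fitting both models by maximum likelihood, with identical treatment of nights and consistent handling of missed prompts, and refitting on preceding data before each of the ten forecasts. The rapid-change threshold should be fixed beforehand or derived from training data, and both models must be scored on identical targets. She should report paired differences in predictive log likelihood and squared error, and the proportion of series favouring each model, overall and by participant group, with the unfiltered analysis as primary.

An Ornstein-Uhlenbeck advantage would mean that elapsed time helps predict composite affect. A VAR(1) advantage that disappears after filtering would implicate abrupt changes or rating noise, while a persistent one would favour VAR(1) as a practical forecaster. None of these outcomes would establish that mood itself moves in discrete steps or that individual emotions behave identically.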